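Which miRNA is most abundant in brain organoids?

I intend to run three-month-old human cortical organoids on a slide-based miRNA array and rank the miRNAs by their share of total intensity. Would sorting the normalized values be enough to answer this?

Best answer: Check biologically expected miRNAs by qPCR first. One counting panel misses apparently dominant miR-124 in one line of induced human neurons, cause unknown, and a similar gap on your array would inflate all other shares.

Also measure two anchors that both platforms detect well. Estimate any missed signal as anchor intensity × 2^(anchor Cq − target Cq), average over anchors, and recalculate shares. This assumes near-doubling and comparable assay responses, so calibrate against synthetic RNA before declaring a winner, and flag the added value as a qPCR-derived estimate.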